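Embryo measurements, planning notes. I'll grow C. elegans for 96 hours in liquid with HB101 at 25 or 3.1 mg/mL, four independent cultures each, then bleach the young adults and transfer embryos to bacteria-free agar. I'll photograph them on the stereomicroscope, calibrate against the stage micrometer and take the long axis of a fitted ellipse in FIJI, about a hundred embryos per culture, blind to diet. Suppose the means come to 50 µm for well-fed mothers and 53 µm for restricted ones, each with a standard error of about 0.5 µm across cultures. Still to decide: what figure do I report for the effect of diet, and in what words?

The obvious figure is 3 µm, or 6% of the well-fed mean. The standard error of the difference is about 0.7 µm, which with four cultures per diet gives a 95% confidence interval of roughly 1.3 to 4.7 µm.

Could the longer eggs simply be narrower? Volume scales with length times width squared, so a width reduction of about 3%, roughly 1 µm, would leave volume unchanged. That would matter if I were claiming greater volume or more provisioning. But the quantity I'm measuring and reporting is length, and an egg that is 3 µm longer is that much longer whatever its width. The ellipse's long axis measures it the same way in both groups, calibrated and blind.

The 6% holds, and I'll write: "Embryos from diet-restricted mothers were about 3 µm (6%) longer than those from well-fed mothers (53 ± 0.5 versus 50 ± 0.5 µm, mean ± SEM; 95% CI for the difference, 1.3 to 4.7 µm; four independent cultures per diet, about 100 embryos each)."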